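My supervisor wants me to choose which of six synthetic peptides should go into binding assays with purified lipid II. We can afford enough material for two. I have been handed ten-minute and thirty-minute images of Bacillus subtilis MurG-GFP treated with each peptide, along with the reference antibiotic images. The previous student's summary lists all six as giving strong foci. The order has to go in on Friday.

Strong foci cannot decide this, since depolarization with valinomycin also gathers MurG into patches, apparently by clustering its fluid domains. I will rescore what lies outside the patches, starting at ten minutes, before small foci dwindle. Peptides that leave small foci resemble valinomycin and move down my list. Those that erase them, like vancomycin, or also release MurG into the cytosol, like nisin, move up. With only one reference per class, this is provisional. Before ordering, I will check that my favourites stop unclustered, membrane-bound GFP-MreB from moving over 30 seconds.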